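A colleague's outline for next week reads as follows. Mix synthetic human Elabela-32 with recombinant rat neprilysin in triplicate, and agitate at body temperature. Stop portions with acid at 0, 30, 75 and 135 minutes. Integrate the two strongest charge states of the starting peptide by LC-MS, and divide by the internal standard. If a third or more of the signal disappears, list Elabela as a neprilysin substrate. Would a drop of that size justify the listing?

It would not. In this incubation, nearly half of the Elabela can become oxidized within two hours without detectable cutting. Each oxygen adds 16 Da, so your chosen ions would miss those full-length molecules.

Locate the oxidized ions and any fragments in initial and final full scans. For every sample, add the oxidized and unmodified peak areas, divide by the internal standard, and compare with time zero. That gives the uncleaved fraction, provided the forms respond similarly per mole. List Elabela as a substrate only if this total falls while fragments accumulate.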